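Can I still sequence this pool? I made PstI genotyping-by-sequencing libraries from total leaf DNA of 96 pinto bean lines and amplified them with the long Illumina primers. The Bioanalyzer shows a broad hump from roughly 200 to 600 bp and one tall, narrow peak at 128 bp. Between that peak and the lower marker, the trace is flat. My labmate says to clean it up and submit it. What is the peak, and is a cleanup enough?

That is most likely amplified adapter dimer, and a cleanup should be enough.

Bean PstI libraries do have another source of short product. Total leaf DNA can give a dominant peak near 90 bp that depends on mitochondrial template, apparently because the long primers anneal to it partially. That one calls for removing organelle DNA with Triton X-100 and switching to two-step PCR with annealing at 72°C. Your trace is flat at 90 bp, however, and your peak falls within the 125 to 130 bp range expected of two joined adapters after amplification. You have no reason to re-extract or change the cycling.

Run the pool on a gel, recover about 200 to 500 bp, and take another trace to check that the spike has gone. Quantify again before submitting. Don't skip the cleanup, because adapter dimers cluster efficiently and waste reads. If the spike keeps returning on later plates, titrate the adapters downward against a fixed amount of digested DNA.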